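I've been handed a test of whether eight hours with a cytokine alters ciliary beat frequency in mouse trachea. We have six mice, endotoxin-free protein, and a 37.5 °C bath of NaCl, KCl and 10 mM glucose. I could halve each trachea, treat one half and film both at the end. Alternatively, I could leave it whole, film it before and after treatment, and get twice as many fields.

Contaminating endotoxin would be most people's first objection, but our protein is free of it. The real choice is about when the reference reading is taken. Using a specimen as its own control works only if it would have stayed the same when left alone. Tissue removed from an animal often doesn't, and whatever it does spontaneously is then booked as a response.

For me, the reference would be a fresh trachea and the test an eight-hour-old one. I know from this preparation's behaviour, though I couldn't have deduced it, that untreated frequency goes from the low twenties to around 30 Hz by six hours and 33 by twelve. An inactive cytokine would look stimulatory, and a moderately inhibitory one might look harmless. Extra fields wouldn't help.

Changing the solution is no escape. Frequency falls without glucose, and it rises even in L-15 with serum. The cause of the rise is unknown, so I have nothing to block.

I'll halve the tracheas and use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, which sustains frequency for twelve hours at 37.5 °C without added calcium, magnesium or buffer. I'll randomise which half gets cytokine, give the other vehicle, and film them back to back at eight hours. I expect the vehicle halves to have gained roughly a third, and will report each treated half against its partner.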